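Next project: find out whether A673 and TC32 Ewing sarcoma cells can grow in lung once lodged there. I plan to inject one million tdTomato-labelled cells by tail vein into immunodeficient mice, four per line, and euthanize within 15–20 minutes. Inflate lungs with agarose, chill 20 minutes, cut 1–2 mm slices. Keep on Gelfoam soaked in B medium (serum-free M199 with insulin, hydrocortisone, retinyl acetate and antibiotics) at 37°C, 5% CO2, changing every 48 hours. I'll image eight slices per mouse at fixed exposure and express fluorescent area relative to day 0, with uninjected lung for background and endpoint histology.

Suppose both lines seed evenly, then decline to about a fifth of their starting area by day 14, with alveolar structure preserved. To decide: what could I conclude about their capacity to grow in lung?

A fall in fluorescent area measures how cells fare in lung tissue and culture medium together. Attributing it to the lung requires that the medium be able to sustain those cells.

B medium is a lean, serum-free formulation used in an explant assay developed largely with osteosarcoma. A673 and TC32 are normally grown with serum, and nothing here establishes that they tolerate M199 with insulin as the only added growth factor, alongside hydrocortisone and a retinoid. The slice supplies some local factors, but lacks the plasma supply of a living lung. The effect need not be dramatic, since a net loss of about 11% a day leaves a fifth by day 14. An unsuitable medium could easily do that, and would affect both lines alike. Preserved alveoli offer little reassurance, because the medium was chosen to maintain lung, whose architecture can also outlast its cells. Ewing sarcoma commonly spreads to lung, which makes failure of both lines a further reason to suspect the conditions.

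Ordinary attrition could contribute too. Many cells lodged minutes after injection die even when a line eventually colonises, so total area can fall while a few foci expand. Following individual foci and staining for Ki-67 and cleaved caspase-3 would reveal this, although it would not show why the other cells died.

The supportable conclusion is that both lines lodge but show net loss in explants kept in B medium. Their capacity to grow in lung remains undetermined, and a false negative caused by the medium is the leading explanation. Before committing the mice, both lines should be grown in B medium and their usual medium, ideally as spheroids as well as monolayers. Slices from the same lungs should then be split between B medium and a richer option, such as PneumaCult-ALI or serum-supplemented medium, with a known lung-colonising line as a positive control. Rescue would implicate the medium, while decline in a medium shown to support both tumour cells and slices would point towards poor growth in lung.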